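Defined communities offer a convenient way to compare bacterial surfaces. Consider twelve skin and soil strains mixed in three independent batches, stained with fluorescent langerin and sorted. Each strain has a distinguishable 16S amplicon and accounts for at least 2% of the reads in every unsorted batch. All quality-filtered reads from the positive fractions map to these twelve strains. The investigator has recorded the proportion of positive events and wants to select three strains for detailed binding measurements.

A hasty ranking by positive-fraction reads would confuse abundance with binding, because a plentiful strain can contribute many reads even when few of its cells stain. The ordinary enrichment calculation corrects this. Multiply the proportion of positive events by the strain's relative abundance in the positive fraction, then divide by its relative abundance in the input. Average over the batches, confirm that the scores do not simply follow starting abundance, and select the top three.

In natural communities, this calculation can leave candidates out. Cells too rare to detect in the input may be concentrated by the sort, and taxa that repeatedly appear this way deserve culture tests despite having no score. In this mixture, however, all twelve strains are well measured beforehand, and nothing else appears afterwards. One ranking therefore covers every candidate, and no additional list is needed.

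Confirm the selected strains by flow cytometry at the sorting concentration and across a titration, alongside unstained and detection-antibody-only controls. Count binding as specific when both 20 µg/mL mannan and 10 mM EGTA inhibit it in separate tubes.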